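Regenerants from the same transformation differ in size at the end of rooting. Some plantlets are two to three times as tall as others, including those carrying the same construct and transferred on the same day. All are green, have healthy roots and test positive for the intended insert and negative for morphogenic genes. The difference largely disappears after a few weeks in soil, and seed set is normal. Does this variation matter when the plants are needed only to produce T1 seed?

No, it doesn't matter for producing T1 seed. A two- or threefold height range is normal at the end of rooting, because shoots start developing at different times and root at different rates, even when transferred together. Catching up in soil and setting seed normally are good evidence that this is a passing effect of culture.

Keep the small ones, since discarding them could lose perfectly good independent events. Pot by root development rather than height, and give the smallest a few extra days under a humidity dome, away from taller neighbours. Harvest and label each plant's seed separately. Save any growth comparisons for the T1 or later, using null segregants as controls.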